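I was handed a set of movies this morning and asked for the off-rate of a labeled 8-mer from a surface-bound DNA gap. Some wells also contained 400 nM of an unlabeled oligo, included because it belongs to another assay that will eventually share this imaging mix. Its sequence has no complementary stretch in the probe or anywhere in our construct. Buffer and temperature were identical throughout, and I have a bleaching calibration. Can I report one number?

The extra oligo deserves a moment's thought. When an unlabeled strand can pair with the probe's gap, a few hundred nanomolar can shorten the probe's stays as well as occupy vacant sites, even with no toehold. Reports of that are mixed, so anyone with such a strand should check by titrating it and timing the events.

Mine has nothing to pair with, though. It cannot gain a foothold in the gap or capture the probe, so it is not a competitor. I have no reason to add a concentration-dependent departure term or request matched and mismatched titrations. The ordinary analysis applies.

I will extract bright intervals from all the wells using the same detection settings, treating events cut off by the end of a movie as censored. Then I will fit the pooled dwell distribution, allowing for the shortest event I can detect. If one exponential describes it, the off-rate is 1/τ minus the calibrated bleaching rate. I will report that number, with uncertainty from resampling the wells. If it takes two exponentials, I will give both lifetimes and their populations.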